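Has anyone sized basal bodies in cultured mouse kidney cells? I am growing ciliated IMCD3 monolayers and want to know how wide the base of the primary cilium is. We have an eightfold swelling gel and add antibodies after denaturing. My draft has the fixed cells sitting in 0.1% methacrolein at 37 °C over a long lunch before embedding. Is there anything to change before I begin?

Shorten that incubation to 7–10 minutes, then wash straight away in PBS. Basal bodies are modified centrioles, and centrioles resist expansion when anchored too long. A few hours leaves them near fivefold while the gel reaches eightfold, making your calculated widths much too small.

Treat the timing as provisional for your cells. Take about 20 top views and divide their average diameter by an independently measured native diameter for your label. If that misses the gel factor, try 3, 7, 10, and 20 minutes and keep the closest match.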